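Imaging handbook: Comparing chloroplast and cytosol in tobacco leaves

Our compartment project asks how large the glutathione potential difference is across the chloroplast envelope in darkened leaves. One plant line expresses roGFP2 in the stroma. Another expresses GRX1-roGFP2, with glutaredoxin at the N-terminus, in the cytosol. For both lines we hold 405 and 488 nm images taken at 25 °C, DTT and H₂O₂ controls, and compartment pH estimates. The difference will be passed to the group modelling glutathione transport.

The two compartments are reported by different constructs, and only one carries a fused glutaredoxin. A midpoint error cancels when one construct supplies both readings, but here it passes straight into the difference.

1. Assign each construct its own midpoint, E°′. Use about −278 mV for free roGFP2 and −290 mV for GRX1-roGFP2. A shared −280 mV seems reasonable because glutaredoxin is a catalyst, but an attached domain can change the sensor's disulfide stability. Sharing that value would distort the difference by about 12 mV, enough to hide or reverse a small gradient.

2. Confirm the gap before relying on a difference of similar size, since the evidence is limited and the cause is unknown. Incubate both purified proteins side by side for 2–3 hours in degassed reduced/oxidized DTT buffers at pH 7.0, using −323 mV as the standard potential. With endpoints measured in vitro, fit E = E°′ + 12.85 ln[OxD/(1 − OxD)], calculating OxD as in step 4.

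3. Calibrate each plant line separately, because background and signal range vary between compartments. After background subtraction, obtain the 405/488 ratios at rest (R), in DTT (Rred) and in H₂O₂ (Rox). Calculate k as the 488 nm intensity when oxidized divided by that when reduced.

4. Calculate the oxidized fraction, OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Values outside about 0.1–0.9 are too uncertain to subtract. Check those near the limits with an overlapping sensor.

5. Calculate each potential in mV as E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7). Use each compartment's own pH, since 0.2 units is also worth about 12 mV.

6. Subtract the cytosolic potential from the stromal potential. As an arithmetic check, equal OxD at equal pH should make the cytosol about 12 mV more reducing. Send the modellers both midpoints and both pH values so that they can revise the difference later.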